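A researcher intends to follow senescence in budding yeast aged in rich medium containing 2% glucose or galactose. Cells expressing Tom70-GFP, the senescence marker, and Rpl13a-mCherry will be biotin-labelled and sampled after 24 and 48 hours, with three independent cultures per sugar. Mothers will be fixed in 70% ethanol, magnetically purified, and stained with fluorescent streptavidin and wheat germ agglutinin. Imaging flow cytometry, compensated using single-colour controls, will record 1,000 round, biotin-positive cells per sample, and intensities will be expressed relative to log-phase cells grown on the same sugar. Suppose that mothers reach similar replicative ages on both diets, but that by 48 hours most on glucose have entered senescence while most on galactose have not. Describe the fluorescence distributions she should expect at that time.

Let's start with the denominator. Galactose cells respire more and carry more mitochondria, so their young Tom70-GFP baseline is probably higher. Dividing by the same-sugar control removes that multiplicative difference, leaving fold change with age, although equal ratios won't mean equal absolute brightness.

What won't cancel? Old mothers are larger and more autofluorescent than log-phase cells, so even healthy ones should exceed a ratio of one. At similar replicative ages, much of that is shared between diets, and it is unlikely to hide a severalfold senescence-associated rise. Ethanol can dim fluorescent proteins, but both tags sit on retained structures, and identically fixed controls should lose a similar fraction.

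Could our roundness gate discard senescent cells? It may trim some misshapen ones, but it would have to remove most of them to erase the contrast, which is unlikely and easily checked in the rejected images.

At 48 hours, we expect glucose mothers to show a broad Tom70-GFP distribution shifted well upwards, with a dimmer non-senescent minority. Galactose mothers should cluster more tightly, modestly above their baseline, with a small bright tail. Rpl13a-mCherry should rise less, broadly following cell size, while wheat germ agglutinin should be high and largely overlapping between diets, reflecting similar bud-scar numbers.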